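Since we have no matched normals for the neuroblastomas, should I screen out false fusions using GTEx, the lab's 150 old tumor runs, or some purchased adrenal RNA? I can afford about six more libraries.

I'd use the 150 old tumor runs as your main filter, provided their library preparation resembles yours, and add GTEx as a free second screen. Many false fusions come from the protocol and pipeline, which your own runs capture best. GTEx catches normal read-throughs, but its adult, poly(A)-selected libraries will miss some of your artifacts.

Reprocess the old runs with your current callers, reference and settings. Start by flagging junctions seen in three or more unrelated patients across different tumor types. If you use several callers, count a patient only when at least two agree, or one noisy caller can make a real fusion look like a common artifact. Where a junction recurs in just one caller, discount that vote and review any support from the others. Leave neuroblastomas out of that panel, check that confirmed fusions survive it, and exempt known drivers. For GTEx, use existing fusion lists, such as the annotations supplied with STAR-Fusion.

I wouldn't spend all six libraries on adrenal RNA. Adult adrenal is mostly cortex, so it is a poor match for a tumor of developing sympathetic cells, and six samples reveal only the commonest artifacts. Put the money toward confirming your best candidates by RT-PCR and Sanger sequencing.

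If the old runs used a different protocol, purchased RNA becomes more useful. In that case, prepare three or four libraries from different donors alongside your tumors, and look for public fetal adrenal data.

Check survivors against copy number if you have it, because MYCN amplicons often produce real but passenger fusions that no normal panel will remove.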